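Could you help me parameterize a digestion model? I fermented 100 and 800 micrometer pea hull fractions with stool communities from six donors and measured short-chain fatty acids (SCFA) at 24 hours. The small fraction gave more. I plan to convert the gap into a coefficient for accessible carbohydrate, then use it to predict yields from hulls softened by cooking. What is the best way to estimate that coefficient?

A gap like yours can arise in two ways. Grinding exposes carbohydrate, and it also adds surfaces that may offer attachment sites or separate niches. That mechanism is unproven, but indigestible glass can modestly increase SCFA, with small beads outdoing large ones, even after a day in 5% glucose. Converting your whole gap would probably inflate the coefficient, and your cooking predictions with it. Measure the physical contribution first.

1. Repeat each hull fraction at 20 mg in 2 mL of minimal medium with 0.05% glucose, alongside a hull-free control.
2. Set out washed 100 and 800 micrometer beads at several loads from 0 to 500 mg.
3. Feed all bead tubes, including the zero load. This matters most, since starved communities make too little acid to reveal an effect. Run one series at 5% glucose and another at a level giving roughly your hulls' SCFA yield.
4. Inoculate everything at 1% from overnight cultures of your six donors. Incubate anaerobically for 24 hours at 37°C.
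5. Fit SCFA ~ bead size + bead mass + (1 | donor). Look for output rising with load and falling with diameter.
6. Measure pH in sterile and inoculated tubes and try another bead material, since alkali from glass could imitate that pattern.
7. Calculate bead area as 6 × mass / (density × diameter), and compare the small-minus-large gaps for beads and hulls at similar area. Never subtract a 500 mg bead effect directly from a 20 mg hull effect.

Run your model with and without the adjustment, treating it as approximate because shape, surface chemistry and carbon supply differ. Yield matching, area matching and the alkali checks are untested precautions. The evidence is narrow and laboratories disagree, so let your own bead series decide whether the coefficient needs changing.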